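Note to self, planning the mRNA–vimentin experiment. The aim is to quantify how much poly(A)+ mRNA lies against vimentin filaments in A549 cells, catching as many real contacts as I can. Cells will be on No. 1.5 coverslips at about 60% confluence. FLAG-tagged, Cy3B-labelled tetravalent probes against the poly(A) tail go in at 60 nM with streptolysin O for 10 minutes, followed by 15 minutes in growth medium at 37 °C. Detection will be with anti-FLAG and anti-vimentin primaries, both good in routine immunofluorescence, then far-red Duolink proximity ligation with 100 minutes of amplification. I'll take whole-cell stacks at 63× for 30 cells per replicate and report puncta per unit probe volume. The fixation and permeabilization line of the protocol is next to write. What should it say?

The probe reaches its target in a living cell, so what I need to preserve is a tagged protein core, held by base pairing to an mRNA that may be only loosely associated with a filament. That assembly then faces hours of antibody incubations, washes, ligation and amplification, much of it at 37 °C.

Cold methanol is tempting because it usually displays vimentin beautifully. A beautiful filament, though, is not the thing I am counting. It can look continuous with many epitopes unlabelled, while a punctum needs antibodies on both FLAG and vimentin at one spot, with room for the enzymes. Routine immunofluorescence therefore cannot vouch for any fixative here. Formaldehyde should anchor my assembly but might obstruct its detection, and methanol avoids crosslinks but might let it wash away.

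Reasoning takes me only as far as that tradeoff. Which side wins is an empirical matter, and I have only limited experimental evidence to go on. Probe hybridized in the living cell is retained about equally well after methanol and acetone as after mild formaldehyde, and the solvents yield more vimentin ligation signal despite similar staining. Why they do is not established, and I can't assume the same for other proteins. Since I want to miss as few contacts as possible, I'll use the solvents, which also open the membranes without detergent.

The line will read: "Fix in −20 °C methanol for 10 minutes, permeabilize in −20 °C acetone for 2 minutes, and wash three times in RNase-free PBS." On the first run I'll fix a sister set in 1% formaldehyde, with untagged probe controls for both, to confirm that methanol preserves Cy3B volume and gives more puncta above background with my antibodies.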